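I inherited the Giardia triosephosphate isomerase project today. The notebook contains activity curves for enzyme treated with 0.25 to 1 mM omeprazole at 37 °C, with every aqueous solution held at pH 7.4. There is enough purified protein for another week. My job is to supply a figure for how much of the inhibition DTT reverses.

Ordinarily I would compare endpoints with and without DTT, but that counts prevented loss as recovery. This omeprazole was never acidified, so it can leave cysteine adducts that reduction won't remove. A carbon-sulfur bond at benzimidazole C2 is the likely, though unproven, explanation. I'll therefore measure activity immediately before adding 5 mM DTT midway through inactivation, and credit only gains above that value. I'll also count thiols on desalted protein before and after reduction. If neither increases, I'll report that DTT stops the reaction without undoing it.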